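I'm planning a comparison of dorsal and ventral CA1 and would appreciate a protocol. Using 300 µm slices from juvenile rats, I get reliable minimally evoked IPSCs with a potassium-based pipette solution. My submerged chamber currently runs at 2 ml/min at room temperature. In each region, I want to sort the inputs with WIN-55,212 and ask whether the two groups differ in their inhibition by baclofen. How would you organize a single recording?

Change your bath conditions first, then use a very short WIN application. The customary ten minutes or more leaves a lingering depression, and chasing it with an antagonist leaves CB1 receptors blocked. Sorting needs only a partial response, which can reverse under fast flow, probably because little drug builds up in the slice.

1. Raise the flow to 10-12 ml/min and warm the bath to about 32 °C. Do not assume washout at your present settings. Block ionotropic glutamate receptors and take a 5-minute baseline, stimulating just above threshold every 10 seconds.
2. Run in 1 µM WIN for 2 minutes, then stop regardless of the response. Expect sensitive inputs to drop by around 40%, some much more or less. Average the few sweeps in the trough, counting failures, and compare with baseline segments of matching length. Use this only to sort inputs, since it probably understates full CB1 inhibition.
3. Wash for about 5 minutes without any CB1 antagonist. Proceed only when the mean stays within the baseline range. Otherwise, wait longer or reject the recording.
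4. Add 10 µM baclofen for 5 minutes and measure over minutes 3-5. At −65 mV, roughly 90 pA of outward current shows that it has arrived.
5. Exchange baclofen for 5 µM CGP55845. A returning IPSC makes rundown unlikely.
6. End with the M2 agonist arecaidine but-2-ynyl ester tosylate at 10 µM. Approximate halving of a WIN-insensitive input supports a parvalbumin origin.

The washout rests on sparse evidence, so try the pulse and wash alone in both regions. If recovery fails, or your chamber cannot take the flow and slower washing proves inadequate, put WIN last or sort by depolarization-induced suppression of inhibition. Add baclofen-first controls if receptor interactions could affect your conclusion, because normal amplitude does not guarantee drug-free receptors.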